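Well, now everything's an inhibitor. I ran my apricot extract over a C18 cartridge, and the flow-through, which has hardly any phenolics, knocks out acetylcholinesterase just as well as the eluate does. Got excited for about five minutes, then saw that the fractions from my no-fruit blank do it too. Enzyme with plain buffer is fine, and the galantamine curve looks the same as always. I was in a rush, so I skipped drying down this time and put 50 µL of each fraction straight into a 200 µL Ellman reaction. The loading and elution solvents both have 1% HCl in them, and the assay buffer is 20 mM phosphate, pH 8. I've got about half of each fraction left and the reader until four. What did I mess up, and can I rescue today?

It's almost certainly the HCl, and today is rescuable. Your wells got roughly 30 to 70 mM acid, depending on how the 1% was made, which overwhelms 20 mM phosphate. That stops the enzyme and suppresses the Ellman colour. Organic eluent at up to 25% probably adds inhibition.

1. Mix 50 µL of blank fraction with 150 µL of buffer and spot it on pH paper to confirm.
2. Keep half of what remains in reserve. Bring the rest to about pH 4 to 5 with NaOH, practising on the blanks, since concentrating HCl can hydrolyse phenolics.
3. Evaporate the eluates at 35 °C or below and restore their volume with 100 mM phosphate, pH 8, just before reading. Aqueous flow-through only needs neutralising. Treat the blanks identically to match the salt.
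4. Rerun in 100 mM phosphate, checking the final pH. Include galantamine and enzyme-free wells for each fraction.

If time is tight, put 5 µL of untreated fraction into a 200 µL reaction with the stronger buffer, against matched blanks, though you could miss weak inhibition.

Only trust apricot inhibition once the no-fruit blanks are near the buffer control. If they still inhibit at pH 8, suspect leftover solvent and dry the partly neutralised reserve properly for tomorrow.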